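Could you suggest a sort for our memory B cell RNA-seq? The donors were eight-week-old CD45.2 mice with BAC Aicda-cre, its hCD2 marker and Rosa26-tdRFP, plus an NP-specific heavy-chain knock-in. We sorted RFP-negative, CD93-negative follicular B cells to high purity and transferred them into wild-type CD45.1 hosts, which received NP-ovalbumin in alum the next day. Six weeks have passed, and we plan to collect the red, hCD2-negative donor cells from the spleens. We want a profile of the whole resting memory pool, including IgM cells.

Your planned gate is suitable. This reporter causes trouble when B cells pick up the label during development and carry it into the naive pool. In an intact young mouse, such cells can make up most of the red mature population, even after transitional cells are excluded. There you would compare labeling in T2 and mature cells and demand additional memory markers. The extent varies between laboratories, so check it if you ever sort memory directly from the donor strain.

You, however, transferred mature cells that were RFP-negative. Anything labeled during development was discarded, and the hosts' marrow has neither Cre nor reporter. Red donor cells therefore acquired their label after transfer, and you can read it as a record of activation in the usual way.

1. Prepare the spleens cold, block Fc receptors and stain. Use a host-strain spleen to set the RFP boundary and a fluorescence-minus-one control for hCD2.
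2. Select live single cells that are CD19⁺B220⁺CD138⁻ and negative for a dump channel containing CD3.
3. Identify donor cells as CD45.2⁺CD45.1⁻.
4. Take CD38⁺GL7⁻ cells to leave out any lingering germinal centers.
5. Collect all the RFP⁺hCD2⁻ cells, whatever their isotype. Record IgM, IgD and NP binding to describe the sample.
6. Reanalyze a small aliquot if numbers allow, and sort the rest directly into lysis buffer for a low-input library.
7. If yields are poor, combine hosts, keeping several independent pools as replicates.

Do not make class switching, CD73, CD80 or PD-L2 a condition of collection. In your design, that would discard some of the IgM memory you want in order to remove a contaminant you have already excluded. Nor is there a continuing supply of donor transitional cells in which to measure a background. Report the purity of the original donor sort in your methods, and go ahead.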